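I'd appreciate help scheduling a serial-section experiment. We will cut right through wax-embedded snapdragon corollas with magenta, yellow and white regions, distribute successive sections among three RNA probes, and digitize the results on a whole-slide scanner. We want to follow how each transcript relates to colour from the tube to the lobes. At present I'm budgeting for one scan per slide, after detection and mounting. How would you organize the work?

The customary approach is to scan the finished slides and infer their original colours from a picture of the intact flower. That leaves you matching thin slices to a folded surface, and it may discard a record carried by the slices themselves. Snapdragon's magenta and yellow pigments, despite being water-soluble, can still be seen in wax sections and can then disappear as the slides are dewaxed and processed. Support for both observations is modest, but it justifies a second imaging pass.

Here is the order I would use.

1. Orient the blocks so that sections cross differently coloured regions.
2. Mount the series, recording the slide, position and intended probe for every section.
3. Before any slide is dewaxed, inspect it and capture any pigment in colour. Use the scanner if it gives clear images of these slides, or a microscope camera otherwise. This is the step that cannot be made up afterwards, so open the files and check them now.
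4. Dewax, hybridize and detect by your normal protocol.
5. Scan the finished slides and pair each section with its own image in wax. Use that image as a guide to which regions were pigmented.

If you intend to report exactly where a colour ends, add a check, because extraction of weakly coloured tissue could move the apparent border. Split one flower down its midline. Hand-section one half fresh, and put the other through your protocol as far as wax sections. Leaving the wax on, compare where colour begins and ends at mirror-image positions. Include the faint areas, and allow for shrinkage and the difference in section thickness.

Budget for two rounds of imaging, and release each rack for dewaxing once its first images are saved.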